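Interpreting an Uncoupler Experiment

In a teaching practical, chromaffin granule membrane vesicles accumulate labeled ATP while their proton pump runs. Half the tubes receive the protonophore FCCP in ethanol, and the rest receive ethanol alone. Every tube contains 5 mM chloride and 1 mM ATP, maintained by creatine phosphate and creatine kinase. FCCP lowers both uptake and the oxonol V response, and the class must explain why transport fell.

Lost membrane potential is the natural explanation. That reading can fail when chloride is raised or ATP is lowered, because the chloride optimum falls with ATP, and uptake collapses above it while much of the potential survives. Added sulfate, phosphate or phosphoenolpyruvate can also inhibit transport.

Here, however, all tubes share the same ATP and salts, so chloride needs no retuning. Subtract pump-inhibited blanks, express both signals as fractions of the ethanol control, and conclude that FCCP reduced uptake by dissipating the driving force.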